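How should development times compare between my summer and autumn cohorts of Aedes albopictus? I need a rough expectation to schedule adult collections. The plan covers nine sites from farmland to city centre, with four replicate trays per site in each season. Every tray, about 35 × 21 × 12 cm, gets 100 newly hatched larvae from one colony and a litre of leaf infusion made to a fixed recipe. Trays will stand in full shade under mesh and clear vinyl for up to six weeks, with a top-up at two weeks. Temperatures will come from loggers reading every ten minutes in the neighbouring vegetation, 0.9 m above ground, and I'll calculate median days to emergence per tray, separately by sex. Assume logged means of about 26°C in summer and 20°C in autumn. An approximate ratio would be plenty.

A degree-day calculation gives the starting expectation. Aedes albopictus has a lower developmental threshold of roughly 10°C, and both seasonal means lie in the approximately linear part of its response. Summer supplies 16 degree-days daily and autumn supplies 10, so autumn development should take about 1.6 times as long.

If that schedule failed despite good logger records and agreeing replicates, one unseen step would be the substitution of air temperature for water temperature. A litre in these trays is only about 1.4 cm deep, however, and should follow its surroundings within an hour or two. Full shade removes most solar heating under the vinyl, leaving a likely mean offset of roughly a degree or less. Water 1°C cooler in both seasons gives a ratio of 1.67, and even opposite 1°C errors give about 1.4 to 1.9. Erasing the difference would require a seasonal mismatch of 6°C, which is implausible.

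The other unseen step would be deterioration shared by all trays, through evaporation or food depletion. Losing 1 mm daily would nearly empty a tray by the top-up, but shade and the vinyl cover should keep losses below that, and a glance at the level during the first week would reveal trouble. A lean infusion would lengthen development, especially in females, but the fixed recipe and density make this more likely to stretch both cohorts than to change their ratio greatly.

Autumn development should therefore take roughly 1.6 times as long as summer development, with 1.4 to 1.9 a sensible planning range. With adequate food, rough medians are 10 to 14 days in summer and 16 to 23 days in autumn, with males a day or two ahead of females. Daily collections starting around day 7 in summer and day 11 in autumn should catch the first adults, and six weeks should cover nearly all emergence.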